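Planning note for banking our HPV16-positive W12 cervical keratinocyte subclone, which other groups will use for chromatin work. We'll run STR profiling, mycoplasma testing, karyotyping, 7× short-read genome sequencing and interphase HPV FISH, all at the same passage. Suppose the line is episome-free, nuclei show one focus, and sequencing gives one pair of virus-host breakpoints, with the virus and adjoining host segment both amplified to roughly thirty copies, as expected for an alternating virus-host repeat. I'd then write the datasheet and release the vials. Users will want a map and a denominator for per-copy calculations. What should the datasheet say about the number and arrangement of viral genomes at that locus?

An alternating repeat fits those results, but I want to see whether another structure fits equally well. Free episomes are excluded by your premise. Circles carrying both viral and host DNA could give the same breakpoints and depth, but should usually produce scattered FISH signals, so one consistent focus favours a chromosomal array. Does it mean only one array, though? Interphase FISH can merge neighbouring arrays or miss a faint one, so I would be relying on sequencing to find a second. A head-to-tail array of virus alone is the kind it would most easily overlook. Its internal joins read like ordinary circular HPV, and its two host junctions occur once per cell, giving only a few reads each at 7×.

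The tempting answer is to compare depths, since about thirty of each seems to leave no spare virus. A clear viral excess would indeed suggest another array. But both estimates depend on coverage bias and ploidy, and the host figure includes unamplified alleles. A short array, or a long one in a minority of cells, could fit within that error. Counting reads at the known junctions would confirm that the alternating array exists, with much the same uncertainty about whether it holds everything. Assigning it all thirty therefore risks overstating the locus.

The datasheet should give about thirty copies per cell in total, and say that the data support an alternating array without excluding additional virus-only arrays. Release the vials with thirty labelled as a denominator for whole-cell averages only. List the count at the mapped locus as undetermined until a single-cutter Southern blot and two-colour fiber-FISH have apportioned the copies.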